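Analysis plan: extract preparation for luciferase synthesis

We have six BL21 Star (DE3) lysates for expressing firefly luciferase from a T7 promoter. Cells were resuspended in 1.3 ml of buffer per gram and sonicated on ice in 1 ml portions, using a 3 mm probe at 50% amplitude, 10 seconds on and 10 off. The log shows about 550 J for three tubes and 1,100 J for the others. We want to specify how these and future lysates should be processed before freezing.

We will group lysates by joules per milliliter before deciding on run-off, a warm incubation after clarification. Omitting it is reasonable for BL21 Star near the optimum of 540 J/ml, but doubling that energy causes a loss of activity that run-off helps reverse. Pooling our tubes could therefore hide a benefit confined to the 1,100 J/ml group.

Each lysate will receive DTT to 3 mM, be clarified at 12,000 × g for 10 minutes at 4°C, and be divided. One half will be flash-frozen directly. The other will spend an hour at 37°C and be spun again before its supernatant is frozen.

We will measure soluble luciferase in triplicate reactions after 20 hours at 30°C. Within each energy group, we will divide yield with run-off by yield without it, expecting a ratio above one at 1,100 J/ml. ANOVA will test the interaction between energy and run-off, accounting for paired halves.

Because the size of the recovery is poorly established, we will confirm the best combination in an independent preparation.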